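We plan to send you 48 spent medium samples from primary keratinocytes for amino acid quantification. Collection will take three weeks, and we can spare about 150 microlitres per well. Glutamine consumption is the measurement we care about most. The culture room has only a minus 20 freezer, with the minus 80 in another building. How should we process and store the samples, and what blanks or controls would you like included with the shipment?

Freeze the samples straight away in your minus 20, then move them to the minus 80 on dry ice every few days, or at least weekly. That short stay is fine for glutamine, which breaks down mainly while the medium is warm. Avoid a frost-free freezer, or transfer daily if that is all you have.

Collect the 150 microlitres onto ice and spin at about 500 g for five minutes at 4 degrees to remove cells. Split the supernatant into two 60 microlitre aliquots in labelled, tightly sealing tubes and freeze within about 30 minutes. Please don't add acid or preservative. Send one aliquot of each in a single shipment on dry ice, early in the week, and keep the other as a backup.

The most important control is cell-free medium incubated alongside the cultures, with the same volume, coating and duration. Glutamine decays at 37 degrees and evaporation concentrates the medium, so consumption should be calculated against these wells. Please include three per medium and incubation time in each run, processed and stored exactly like the samples. We would also like fresh medium frozen at the start of each incubation, a water blank taken through your tubes, and about 1 mL of unused complete medium for recovery checks.

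Include a sample sheet with collection times, hours since the last medium change, well volumes and treatments. Record cell counts or protein, ideally at both ends of the interval, so that you can calculate rates. Please also give us the medium formulation, particularly whether it contains GlutaMAX, which releases glutamine during culture and would need measuring too.

Before starting, check that the cells will use enough glutamine to measure. Some keratinocyte media contain around 6 mM, and sparse cultures barely dent that. Aim for a drop of roughly 20% or more, using a smaller volume or a 48 hour interval if needed.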